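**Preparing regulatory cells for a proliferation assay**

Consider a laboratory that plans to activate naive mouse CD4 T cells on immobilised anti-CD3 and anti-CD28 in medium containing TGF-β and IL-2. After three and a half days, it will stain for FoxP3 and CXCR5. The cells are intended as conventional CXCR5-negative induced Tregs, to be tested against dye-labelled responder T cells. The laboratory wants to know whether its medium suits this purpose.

The choice of supplements follows from the phenotype required. IL-2 becomes a liability when naive cells are meant to acquire CXCR5 together with FoxP3, since adding it suppresses the chemokine receptor. Such Tfr-like cultures are made with TGF-β, anti-IFN-γ and anti-IL-4 alone.

Here the specification is a CXCR5-negative Treg, and both effects of IL-2 are useful. It enhances FoxP3 and keeps CXCR5 low. Withholding it would give up that support and allow a substantial CXCR5+ population to develop, taking the culture further from its purpose.

The standard procedure therefore applies. Seed the naive cells on the coated plate with TGF-β and IL-2 at the laboratory's established concentrations, along with any blocking antibodies it normally uses. At harvest, stain surface CXCR5, then fix and permeabilise for FoxP3, using cells grown without TGF-β to help place the gate. Expect predominantly CXCR5-negative cells within the FoxP3+ population. Staining confirms the phenotype, and the responder assay will measure function. The laboratory should proceed with TGF-β plus IL-2 as planned.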